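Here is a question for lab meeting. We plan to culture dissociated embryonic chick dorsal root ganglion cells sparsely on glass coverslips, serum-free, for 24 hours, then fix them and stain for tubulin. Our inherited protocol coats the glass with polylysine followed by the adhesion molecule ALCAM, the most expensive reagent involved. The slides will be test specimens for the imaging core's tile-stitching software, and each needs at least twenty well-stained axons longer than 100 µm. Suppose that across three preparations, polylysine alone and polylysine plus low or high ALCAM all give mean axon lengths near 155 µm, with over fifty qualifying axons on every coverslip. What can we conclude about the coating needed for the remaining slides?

These slides need twenty well-stained axons longer than 100 µm, and every coverslip gave over fifty, including those with no ALCAM. That held across three preparations, so the margin is unlikely to come from one lucky dissection.

Starting at the coating step, the ALCAM might have adsorbed poorly, lost activity or washed away, which would make all three conditions effectively polylysine. That would matter if you were asking whether ALCAM promotes growth. Here it would only mean that polylysine had succeeded three times as often as you thought. Enough ALCAM straying onto the control coverslips to support their growth seems far-fetched with ordinary separate wells, especially as the high dose added nothing over the low one.

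At plating, there is no serum to lay down an alternative adhesive layer. The neurons and accompanying glia could deposit their own matrix, and the medium may supply growth factors that drive extension. Those contributions will still be there for the remaining slides, provided the recipe stays the same.

During the 24 hours of growth, ALCAM could alter branching or bundling without changing mean length. A mean can also hide a large population of short axons. However, you have counted qualifying axons directly on each coverslip, and the core has asked for no particular branching pattern.

Fixation and washing are the last places to lose axons, since weakly attached ones can peel off. But qualifying means well stained, so the axons you counted have already survived those steps. The stitching software then sees only the tubulin signal, and has no use for what lies underneath it.

I would coat the remaining slides with polylysine alone and drop the ALCAM, keeping the glass, medium and plating density unchanged. The only check needed is a quick count on the finished slides before handing them over. I am very confident that this will meet the core's requirement. For lab meeting, the conclusion is that ALCAM is unnecessary for making these specimens, which leaves its biological role in axon growth open.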